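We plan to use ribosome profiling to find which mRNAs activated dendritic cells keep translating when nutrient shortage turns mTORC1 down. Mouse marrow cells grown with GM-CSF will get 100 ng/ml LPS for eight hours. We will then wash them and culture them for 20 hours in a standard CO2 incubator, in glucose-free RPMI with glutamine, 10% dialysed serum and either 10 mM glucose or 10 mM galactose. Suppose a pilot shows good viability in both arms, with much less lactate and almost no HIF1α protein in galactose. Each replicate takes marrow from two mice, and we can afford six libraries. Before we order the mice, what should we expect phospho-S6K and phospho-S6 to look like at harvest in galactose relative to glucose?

These cells get eight hours of LPS in glucose before the switch, and afterwards both arms still have amino acids, glutamine and serum growth factors. The main inputs to mTORC1 therefore remain. Galactose would have to suppress it through energy stress or through sensing of scarce glycolytic intermediates.

The strongest argument for suppression is that LPS induces nitric oxide in GM-CSF cultures, which impairs respiration and makes the cells dependent on glycolysis. Galactose feeds glycolysis slowly, so ATP could fall and activate AMPK. But cells with neither respiration nor rapid glycolysis should struggle to survive for 20 hours. Good viability with little lactate suggests that their mitochondria are covering demand, plausibly because the switch precedes lasting respiratory damage and limits further nitric oxide production.

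The missing HIF1α looks like evidence of low mTORC1, since mTORC1 supports its synthesis. However, its abundance is governed heavily by degradation, and less nitric oxide or altered metabolite levels could restore that degradation with mTORC1 fully active. Low lactate simply reflects slow glycolysis. Neither observation measures the kinase.

Sensing of low glycolytic intermediates remains a risk, although galactose supplies some carbon and is milder than removing sugar altogether. Residual glucose is an unlikely explanation for survival, given the wash, dialysed serum and fall in lactate. Fading LPS signalling would affect both arms, so it should not create the desired contrast.

I expect phospho-S6K and phospho-S6 to be largely maintained in galactose, close to the glucose levels, and I am moderately confident of that. The six libraries would then describe adaptation to a different sugar without answering the question about low mTORC1. I would hold the full mouse order for one small blot under the exact harvest conditions, measuring S6K Thr389 and S6 Ser240/244 phosphorylation against total proteins, with a rapamycin-treated sample to show what real suppression looks like.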